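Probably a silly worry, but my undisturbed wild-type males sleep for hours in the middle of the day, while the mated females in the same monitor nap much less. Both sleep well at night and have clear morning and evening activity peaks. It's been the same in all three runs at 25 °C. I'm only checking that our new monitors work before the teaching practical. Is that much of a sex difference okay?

Yes, that's normal. Wild-type males take a long midday siesta, while females sleep much less during the day, and mating reduces their daytime sleep further. Solid night sleep, clear morning and evening peaks and the same pattern across three runs are just what you'd hope to see from working monitors.

I'd go ahead with the practical using the same stock, food and settings. If you haven't already, glance at the individual traces to check that every channel you plan to use has recorded counts. An empty or dead channel looks like a fly that sleeps all day, so that's also a useful thing to teach the students to spot and exclude.

The sex difference would make a good exercise in itself. About 16 flies of each sex per monitor should show it clearly. Load them at 3 to 5 days old, discard the first day while they settle, and record two or three full days on a 12 hour light, 12 hour dark cycle. Collect in one minute bins, score sleep as at least five minutes without a beam crossing, and have students total day and night separately.

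With mated females, larvae can start crawling through the tubes and adding counts after several days, so keep the run short and use the usual 5% sucrose, 2% agar food. Virgins avoid this in longer runs, though the daytime difference will probably be smaller. Keep your three test runs as backup data for any group whose flies don't survive.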